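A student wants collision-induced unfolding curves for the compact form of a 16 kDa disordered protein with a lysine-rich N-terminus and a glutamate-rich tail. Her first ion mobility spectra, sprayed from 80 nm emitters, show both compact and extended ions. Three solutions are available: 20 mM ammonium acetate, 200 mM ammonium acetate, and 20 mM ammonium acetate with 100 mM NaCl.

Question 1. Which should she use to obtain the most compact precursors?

She should use 20 mM ammonium acetate alone. Ionic strength, I = ½Σcᵢzᵢ², summed over each ion's concentration and charge, is 20, 200 and 120 mM respectively. The lowest best preserves attraction between the ends.

Question 2. Wouldn't sodium adducts tighten the ions?

They do too little. Salt screens that attraction in solution, so the chain expands and sprays as extended, more highly charged ions. Ammonium acetate screens too.

Question 3. How can she confirm this?

Evidence is limited to one protein, so she should compare compact fractions across buffers, including every charge state weighted by intensity.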